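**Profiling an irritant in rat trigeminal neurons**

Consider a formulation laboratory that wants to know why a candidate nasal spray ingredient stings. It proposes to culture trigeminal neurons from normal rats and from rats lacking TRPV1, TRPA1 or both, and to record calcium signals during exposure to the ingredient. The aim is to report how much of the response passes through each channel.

The essential addition is acute blockade in normal neurons. Starting three minutes before the ingredient, apply 1 µM BCTC to inhibit TRPV1 or, on separate coverslips, 100 µM AP-18 to inhibit TRPA1.

The reason comes from unsensitized mouse dorsal root ganglion cultures. There, removing the TRPV1 gene nearly abolishes slow TRPA1 responses to the nitric oxide donor SNAP, whereas BCTC retains about two thirds of the slow responders. Subtracting knockout from wildtype therefore credits TRPV1 with another channel's signal. A 0.5 mM mustard oil control still works and misses the problem.

Results are mixed across laboratories using different agonists, and the effect cannot be assumed in rat trigeminal cells. Take the mouse protocol as a starting point and check it as follows.

1. Pilot the ingredient in normal, BCTC-treated normal and TRPV1-null cultures, whether it is a weak agonist or a strong one. Record amplitudes as well as counts, since responses can shrink without disappearing.

2. Verify that BCTC eliminates capsaicin responses in rat cells, and that both inhibitors together reduce the ingredient's response to that of double knockouts.

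3. For reference, expose separate coverslips to 3 mM SNAP for five minutes, dividing early from late onsets at about one minute.

4. If late SNAP responses are absent from TRPV1-null cells and you need them, first try ten minutes of pretreatment with 100 µM forskolin and 50 µM m-3M3FBS. In mouse cultures this restores them in around a tenth of neurons, by a mechanism that remains unsettled. Run vehicle controls of the same genotype and pretreated double knockouts alongside.

When inhibition and deletion agree on both measures, report the knockout deficit as the TRPV1 share. When deletion removes more, base that share on verified acute inhibition and report the extra loss separately.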